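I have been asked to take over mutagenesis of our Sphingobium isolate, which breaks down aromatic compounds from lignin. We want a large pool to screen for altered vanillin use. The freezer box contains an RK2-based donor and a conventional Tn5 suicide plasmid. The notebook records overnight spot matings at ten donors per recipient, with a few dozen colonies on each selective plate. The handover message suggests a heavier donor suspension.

I can't tell from these plates whether few cells received DNA or few lived through the night. The plasmid has no exclusion gene, so nothing discourages donors from mating with one recipient until it dies. A heavier suspension could cost me mutants.

RK2 is essentially RP4, so trbK is the matching gene. I'll put it within the transposon, behind a promoter and ribosome-binding site that work in Sphingobium, so that recipients make the protein themselves. It will remain in my hits, and I'll need to rule out effects on growth. I also need to deal with restriction sites and CRISPR targets, or the cassette could be destroyed before it acts.

I don't know that TrbK protects this genus. I'll run old and new plasmids in triplicate at 1:1 and 10:1, fixing time and recipient input. After counterselection, I'll count mutants and all surviving recipients, comparing the latter with a recipient-only spot.

Mutants per spot will decide it. If killing persists, I'll cut donors or hours. Transposase tuning comes afterwards, followed by sequencing to count independent insertions.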